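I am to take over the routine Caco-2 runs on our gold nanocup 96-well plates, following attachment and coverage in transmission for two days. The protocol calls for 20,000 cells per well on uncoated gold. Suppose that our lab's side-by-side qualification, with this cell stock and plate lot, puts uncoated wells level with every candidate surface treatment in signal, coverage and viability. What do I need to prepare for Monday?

My first thought is polyethyleneimine (PEI). On these plates, Caco-2 cells attach better and signal more strongly on it than on bare gold, poly-L-lysine or collagen IV, so on an untested setup I would coat at 100 µg/mL. But results differ between labs, which is why one checks against bare gold. I only need to see PEI on our qualification sheet, because then that check is done and coating gains us nothing. Our density already avoids the sparse signals of 10,000 cells. I'll seed 20,000 per well on bare gold as usual.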